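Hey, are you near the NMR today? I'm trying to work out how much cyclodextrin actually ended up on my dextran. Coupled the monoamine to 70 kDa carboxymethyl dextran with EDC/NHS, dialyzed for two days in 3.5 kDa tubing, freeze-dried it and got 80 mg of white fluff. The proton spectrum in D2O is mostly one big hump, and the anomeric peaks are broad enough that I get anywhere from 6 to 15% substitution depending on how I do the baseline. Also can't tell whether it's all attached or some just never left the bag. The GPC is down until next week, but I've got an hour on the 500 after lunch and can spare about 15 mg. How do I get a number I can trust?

Use the hour for a diffusion measurement and one warm, quantitative proton spectrum. Free cyclodextrin could well have survived that dialysis, since the protonated amine pairs with the polymer's carboxylates, and ordinary integration counts it as attached.

1. Dissolve about 8 mg in 0.6 mL D2O now, so it hydrates fully. Add roughly 0.2 M NaCl to break up ion pairs, which could otherwise mimic attachment.

2. Run DOSY first, at 25 °C to limit convection, allowing about 20 minutes. Free cyclodextrin diffuses several times faster than this dextran. If the cyclodextrin anomeric signal near 5.05 ppm decays with the dextran signal near 4.97, it's attached. An extra fast component means some is free.

3. Warm to 60 °C if the probe allows, equilibrate and reshim. This sharpens the lines and moves HDO upfield, away from the anomerics. Collect 64 scans with a 10 second delay and no presaturation.

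4. Fit the overlapping peaks with one consistent baseline. For β-cyclodextrin, divide its anomeric area by seven, then by the total dextran anomeric area, to get cyclodextrins per glucose. Include the signal near 5.15 ppm from carboxymethylated dextran units in that total. A spectrum of the starting polymer helps you assign it.

Process the spectrum three times independently. If the results agree within a point or two, report the mean and spread.

If you find free cyclodextrin, dialyze against 0.5 M NaCl and then water in 12 to 14 kDa tubing, or wash repeatedly in a 10 kDa spin filter. That also clears EDC urea, whose methyl signals appear near 1.1 and 2.9 ppm. If those persist and diffuse with the polymer, you have bound N-acylurea.

Should the anomerics still overlap too much, use the remaining 7 mg, after cleanup, for ITC against adamantane carboxylate. That counts accessible β-cyclodextrin cavities per milligram, which may be the more useful number anyway.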